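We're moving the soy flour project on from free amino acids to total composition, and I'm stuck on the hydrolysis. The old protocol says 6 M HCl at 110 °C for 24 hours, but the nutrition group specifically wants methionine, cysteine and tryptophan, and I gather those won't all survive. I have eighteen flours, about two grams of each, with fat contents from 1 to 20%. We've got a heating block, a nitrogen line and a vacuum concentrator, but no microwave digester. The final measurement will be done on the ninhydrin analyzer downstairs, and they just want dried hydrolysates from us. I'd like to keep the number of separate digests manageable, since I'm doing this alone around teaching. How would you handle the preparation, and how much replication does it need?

I'd run two digests per flour, each in duplicate on different days, making 72 tubes plus a blank and reference flour per batch. Repeat pairs differing by over 5 to 10%.

- Defat all flours with hexane, recording the weight loss to correct back.
- For methionine, cysteine and most others, oxidize 25 mg in 2 mL fresh performic acid (16 hours, 0 °C, fume hood). Quench with HBr, evaporate using an acid trap, then follow your protocol under nitrogen, add norleucine and dry.
- For tryptophan, heat 50 mg in 4.2 M NaOH under nitrogen (110 °C, 20 hours, polypropylene liners). Ask downstairs to accept these neutralized and frozen, since they dry to salt.

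Oxidation compromises tyrosine and histidine, so add plain HCl digests if those matter. Check that downstairs has cysteic acid and methionine sulfone standards.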